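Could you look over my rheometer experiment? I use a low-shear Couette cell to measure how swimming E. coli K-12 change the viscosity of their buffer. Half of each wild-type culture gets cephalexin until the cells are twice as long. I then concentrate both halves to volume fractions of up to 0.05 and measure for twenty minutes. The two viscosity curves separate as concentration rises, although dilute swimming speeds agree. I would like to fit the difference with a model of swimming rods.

Hold the fit until you know that the rods are separate. In E. coli that express Antigen 43, doubling length with cephalexin can make cells stick together much more. Aggregates can alter viscosity, and a torque reading cannot distinguish that from an effect of shape. Your dilute speeds do not settle this, because cells seldom meet at low density. Dividing by a dilute baseline fails for the same reason.

1. Hold both preparations at 0.05 for twenty minutes under your measurement conditions. Transfer samples gently and compare them by microscopy or settling.
2. If they clump, test a deletion of flu, the Antigen 43 gene. If that cures it, use Δflu for both lengths. Persistent clumps suggest another adhesin.
3. Check that untreated Δflu resembles its parent in collective motion, chemotaxis and viscosity.
4. Check that elongated Δflu swims normally and remains dispersed throughout a run.
5. Repeat the curves at matched volume fraction, and fit those.

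If both original preparations stay dispersed, you need no mutant. The size and direction of any clumping bias are not established, so do not try to subtract it.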